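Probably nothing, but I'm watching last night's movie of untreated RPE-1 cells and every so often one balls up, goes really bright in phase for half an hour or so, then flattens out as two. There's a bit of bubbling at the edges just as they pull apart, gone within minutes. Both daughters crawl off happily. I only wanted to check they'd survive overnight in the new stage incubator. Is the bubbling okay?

Yes, that's normal. You're watching mitosis, and the bubbling is blebbing: as the cell pulls apart, pressure briefly pushes bits of membrane away from the actin cortex. Half an hour rounded up, followed by two daughters that spread and crawl away, is just what healthy RPE-1 cells do.

It's also good news for the incubator, since mitosis is sensitive to poor temperature control and too much light. If divisions are still happening, and just as quickly, towards the end of the movie, go ahead with your experiments. Keep this movie as a baseline for comparison if you add fluorescence imaging later.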